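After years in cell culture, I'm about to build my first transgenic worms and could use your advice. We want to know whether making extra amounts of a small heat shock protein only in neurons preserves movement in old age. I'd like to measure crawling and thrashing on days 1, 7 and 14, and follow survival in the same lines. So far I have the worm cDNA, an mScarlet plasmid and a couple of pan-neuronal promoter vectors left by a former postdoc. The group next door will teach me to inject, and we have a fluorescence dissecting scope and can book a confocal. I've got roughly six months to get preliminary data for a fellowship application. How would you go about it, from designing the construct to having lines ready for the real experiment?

I'd use extrachromosomal arrays for the fellowship data, expressing the untagged protein and mScarlet from one transcript: promoter, cDNA, SL2 trans-splicing sequence, mScarlet and a 3' UTR such as tbb-2. Fusions can disrupt small heat shock protein oligomers. Sequence the inherited vectors first. The usual promoters are rab-3 and rgef-1, but rab-3 transgenes can turn on in the intestine from about day 5 of adulthood, before two of your three time points. I'd try rgef-1, though any construct needs checking in old worms. Make an mScarlet-only version as your control.

Spend the first month cloning and practicing injections. Inject 20 to 30 young adult N2s per construct at 10 to 20 ng/µl, with DNA ladder or empty plasmid bringing the total to 100 ng/µl. If neuronal red is too dim for picking, include myo-2p::GFP at 2 ng/µl in both mixes. Avoid rol-6, which ruins movement assays. Single out fluorescent F1s, expecting roughly one in ten to transmit, and keep three independent lines per construct, ideally with over 30% transmission. If they're sick, reinject at 2 to 5 ng/µl.

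By month three, freeze the lines, confirm overexpression by qPCR or western, and check expression on the confocal at days 1, 7 and 14. Look especially for posterior gut signal, using nontransgenic worms of the same age to judge autofluorescence. If the gut lights up, switch promoters or add an intestine-only line to see whether that gives the same benefit. Imaging can miss weak expression, so that line is worth having for the paper anyway. Pilot the aging assays on N2 while you wait.

Use months four and five for three staggered replicates at 20°C, leaving month six spare. Pick transgenic and nontransgenic siblings as L4s, and aim for 20 to 30 worms per group and age for movement, plus 80 to 100 on separate survival plates. Film crawling and 30 seconds of thrashing, and score blind. Start with at least twice the worms you need for day 14. Transfer daily during egg laying, since FUdR can alter proteostasis, and stagger lines if the picking becomes unmanageable.

If mosaicism makes the results noisy, integrate an array and outcross four to six times, allowing about two extra months. Single-copy insertion by CRISPR or MosSCI is better for the eventual paper, though it gives less overexpression.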